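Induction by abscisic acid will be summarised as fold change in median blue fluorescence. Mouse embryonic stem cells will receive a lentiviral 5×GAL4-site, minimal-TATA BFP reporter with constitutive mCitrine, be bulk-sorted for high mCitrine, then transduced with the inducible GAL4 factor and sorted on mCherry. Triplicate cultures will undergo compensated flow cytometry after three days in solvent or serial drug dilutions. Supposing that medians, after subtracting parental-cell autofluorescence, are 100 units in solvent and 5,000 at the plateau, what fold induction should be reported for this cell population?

I start with what the two numbers represent. Both come from the same sorted population, with parental autofluorescence removed and spillover compensated, so they should measure reporter output with and without drug.

I do wonder about the 100 units in solvent. A minimal TATA promoter can fire without an activator, particularly when integrated near an enhancer, and sorting for high mCitrine may favour multiple copies or active sites. Could that obscure induction? It would have to approach the induced signal to hide the response, and here the entire baseline is only 2% of the plateau. Any leak is also real expression in these cells, so it belongs in the denominator. A reporter-only control would tell me whether it comes from the promoter or from drug-independent GAL4 activity, but subtracting that control would answer a different question.

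I also consider how sensitive the ratio is to the background correction. An error of 20 units in the baseline would move it to roughly 42 or 63. That limits the precision I would claim, but nothing here suggests a biased correction, and mCitrine and mCherry should contribute very little to a violet-excited blue channel.

I would report 5,000 divided by 100, or about 50-fold induction in autofluorescence-subtracted median BFP, at plateau abscisic acid relative to solvent after three days. That value describes this bulk-sorted population as it stands.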